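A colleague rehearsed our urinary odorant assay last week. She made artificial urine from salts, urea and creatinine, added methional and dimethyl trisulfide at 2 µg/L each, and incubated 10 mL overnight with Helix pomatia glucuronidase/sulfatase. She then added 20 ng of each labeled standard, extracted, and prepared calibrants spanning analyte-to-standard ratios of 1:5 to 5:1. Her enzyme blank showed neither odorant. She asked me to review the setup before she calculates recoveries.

Her setup is sound. In real urine, this treatment can increase both odorants tenfold or more despite their lack of an obvious conjugation site, and spikes must then follow the measured increase. That requires precursors in the sample, however. Her mixture of salts, urea and creatinine supplies none, and the enzyme blank is clean. The amount she added is therefore the right basis: 2 ng/mL × 10 mL = 20 ng, which gives 1:1 at full recovery. She should keep her spikes and calibration and calculate recovery as amount found divided by amount added.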